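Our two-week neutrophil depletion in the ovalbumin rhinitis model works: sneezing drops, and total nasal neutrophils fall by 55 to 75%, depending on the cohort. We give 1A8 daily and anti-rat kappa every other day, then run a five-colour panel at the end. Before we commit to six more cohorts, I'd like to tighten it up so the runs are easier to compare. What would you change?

I'd keep the regimen and standardise the measurement. A 55 to 75% reduction is respectable for two weeks of depletion, and some of that spread probably comes from sampling and counting.

The first thing to check is your neutrophil gate. Injected 1A8 masks surface Ly6G, so surface staining can overstate depletion. If you aren't already doing so, stain Ly6G after fixation and permeabilisation. A workable five colours are viability, CD45, CD11b, Siglec-F and intracellular Ly6G. Separate eosinophils by their high side scatter and lack of Ly6G, since some nasal neutrophils also express Siglec-F.

Then I'd write these into the protocol:

- Fix the timing. Collect at the same time of day and the same interval after the last challenge and each antibody, because neutrophils are replaced quickly and the anti-rat alternates days.
- Report cells per nose using counting beads, with the same dissection boundaries, perfusion and digestion every time.
- Report Siglec-F-positive and Siglec-F-negative neutrophils separately alongside the total, gated with a fluorescence-minus-one control. This regimen can remove the positive cells more consistently, so similar totals may hide different depletions. That may not hold in your model, so check each subset against its isotype control in the first cohort.
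- Include rat IgG2a isotype plus anti-rat controls in every cohort, match age and sex, and randomise within cages.
- Reserve single lots of both antibodies and the ovalbumin, whose endotoxin content can change neutrophil recruitment considerably.
- Take a small blood sample around day 7 and at the end, so you can tell systemic escape from variable nasal recovery.
- Score sneezing blind from video over a fixed window, such as the ten minutes after challenge.
- Run reference beads each session and reuse one gating template.

Before starting, compare the control counts from your existing cohorts. If those vary while the depleted counts stay steady, look at the challenge and tissue preparation. If the depleted counts vary, look at dosing, timing and which subset remains.

Analyse log counts with cohort as a block, and set exclusion rules now. I'd also put two or three spare mice through the final protocol first, splitting their cells between your old and new stains, so you can relate the next six cohorts to the data you already have.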